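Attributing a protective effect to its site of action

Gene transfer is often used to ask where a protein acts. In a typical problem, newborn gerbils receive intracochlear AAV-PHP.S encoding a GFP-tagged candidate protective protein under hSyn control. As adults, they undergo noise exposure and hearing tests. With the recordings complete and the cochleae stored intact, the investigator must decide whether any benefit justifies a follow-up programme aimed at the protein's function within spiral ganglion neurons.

Only the promoter links this treatment specifically to neurons, and after neonatal AAV-PHP.S delivery, hSyn can also be active in most inner hair cells. Protection could therefore originate on either side of the synapse. Before committing, slice decalcified cochleae at roughly 220 µm, perpendicular to the modiolus, to expose hair cell rows with their neurons. Thin mid-modiolar sections reveal too few hair cells. Immunolabel GFP, calretinin and parvalbumin, and determine the expressing fraction of each population in every turn. If both express the protein, this experiment alone cannot assign the benefit to neurons.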